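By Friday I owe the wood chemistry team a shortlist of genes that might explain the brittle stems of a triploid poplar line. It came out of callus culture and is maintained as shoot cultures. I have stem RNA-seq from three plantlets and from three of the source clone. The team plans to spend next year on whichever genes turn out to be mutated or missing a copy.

The shortlist depends on which deletions I let through. Cultured plantlets can contain different cell lineages, so intersecting my three could discard a deletion that most of the line carries, along with all its genes.

I will reserve unanimity for point markers. Each plantlet gets its own comparison with the source clone, looking for runs of genes where a parental allele fades or vanishes. Every run stays provisional until we check DNA copy number and genotype dozens of trees, sampling roots, stems and leaves. I will rank genes afterward, remembering that prevalence does not establish causation.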